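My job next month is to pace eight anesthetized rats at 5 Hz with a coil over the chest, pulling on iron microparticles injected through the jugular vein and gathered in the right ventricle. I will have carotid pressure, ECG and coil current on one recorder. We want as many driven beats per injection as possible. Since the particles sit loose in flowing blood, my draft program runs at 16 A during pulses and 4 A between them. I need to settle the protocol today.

The 4 A has to go. It is a quarter of my pulse current, and in rats at this rate that much holding current costs about nine-tenths of the captured beats, or more. Shrinking the gaps to 40 ms would be just as bad. Either way I would still have enough particles, since brief pulses from zero bring capture without another injection. Perhaps the particles must loosen and strike again, or perhaps the wall needs unloading. Nobody has settled that.

First I will inject 15 mg of 7.6 µm particles and collect them under steady current for 30–60 seconds, at about 0.2 T and 42 T/m. I must work out what current gives that with our coil at the depth of the heart.

Next I will switch to square pulses, 40 ms on and 160 ms fully off. Those timings work, though they may not be the best.

I will confirm on the current trace that each pulse returns to zero. Edges of about 20 ms are fine. The core needs low coercivity so that the field vanishes along with the current.

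I will count synchronized beats on carotid pressure, because the pulses distort the ECG. Most rats should give only 4–20 seconds. Washout is the likely reason for the fading, although the tissue may also adapt.

If I want to try a much smaller holding current, whose effect is unknown, I will count beats with it and then go straight to the brief pulses without reinjecting. Better capture means I drop the holding current. No capture with either sends me to check particle load, magnet position and field. Anything else is inconclusive, because the second waveform suffers from fading, and I would need separate, freshly loaded rats to compare them.

I am programming zero current between pulses and planning around seconds of pacing.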